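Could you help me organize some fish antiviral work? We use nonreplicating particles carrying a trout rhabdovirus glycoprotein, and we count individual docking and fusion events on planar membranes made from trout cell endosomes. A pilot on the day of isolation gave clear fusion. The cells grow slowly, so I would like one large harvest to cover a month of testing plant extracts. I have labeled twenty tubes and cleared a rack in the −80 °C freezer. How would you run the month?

Plan on at least two harvests, and keep the endosomes at 4 °C. Frozen endosomes can spread into malformed membranes that still capture particles but no longer fuse with them, so an inert extract could look like an excellent antiviral.

The evidence for this is narrow and concerns Lassa pseudovirions. In that system, expect refrigerated endosomes to last up to two weeks while losing about a quarter of their fusion permissiveness. Your particles and cells may differ, so let your controls confirm the working period.

1. Before harvesting, reserve refrigerator space and tell everyone handling the tubes not to freeze them. No later check can restore damaged material.
2. Stagger your cultures so that each isolation is used within fourteen days. Spread membranes as you need them, and use independent harvests for biological replicates.
3. On each isolation day, confirm that the membrane is smooth and record the baseline efficiency, which is fused particles divided by docked particles.
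4. Begin every session by repeating both checks with the extract solvent alone. If particles bind but hardly fuse, stop, examine the membrane and ask whether the tube could have frozen.
5. Score each extract as 1 − (extract efficiency / solvent efficiency), using the same day and harvest for both. Comparing with the first day would credit the extract with the effects of aging. Do not apply a fixed aging correction either.
6. Divide the number of fusion events you want by the current control efficiency to find how many docked particles to record. The decline may be uneven, so replace the stock if it loses much more than a quarter.

If a second harvest is impossible, first freeze a small portion of a pilot isolation and compare its membrane appearance and fusion with the unfrozen remainder. A cryoprotectant might help, but it would need to pass the same test.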